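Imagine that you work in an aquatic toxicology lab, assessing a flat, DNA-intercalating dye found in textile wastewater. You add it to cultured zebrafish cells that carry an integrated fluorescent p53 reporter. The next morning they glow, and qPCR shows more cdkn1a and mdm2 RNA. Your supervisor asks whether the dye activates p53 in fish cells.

Most of us would say that the qPCR confirms it. But an intercalator that dislodges histones can raise both signals without p53, fooling you twice. So repeat both measurements in matched normal and p53-knockout cells. Add etoposide, which breaks DNA without stripping histones and should make only the normal cells brighter. If knockout abolishes the dye's effect, you may credit p53. If induction remains, something else contributes. The evidence is from human cells and varies among laboratories, so run this comparison before assuming either answer for fish.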